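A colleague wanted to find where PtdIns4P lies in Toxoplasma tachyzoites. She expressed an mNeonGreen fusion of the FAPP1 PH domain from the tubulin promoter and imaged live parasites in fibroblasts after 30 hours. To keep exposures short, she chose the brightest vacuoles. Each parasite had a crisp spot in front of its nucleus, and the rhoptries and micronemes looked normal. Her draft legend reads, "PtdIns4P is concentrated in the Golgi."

The telling detail is that she chose the brightest cells expressing a tight binder from a strong promoter. In those cells FAPP1 is most likely to induce a post-Golgi cluster of undersized vesicles containing dense granule cargo. Lipid sequestration is the probable, though unproven, cause. Rhoptries and micronemes are spared, so their appearance cannot support her legend.

She should compare GRA3 staining among probe-free parasites, FAPP1 parasites and parasites carrying a non-binding mutant. Each group needs three replicates of at least 50 vacuoles, scored for dispersed, clustered or absent cargo. Extra clustering with the binding probe identifies the artefact. A diffuse mutant signal alone settles nothing, since the mutant would miss a native pool too.

She should then repeat the map with GOLPH3 and dim FAPP1 cells, keeping only brightness ranges with undisturbed GRA3 and identifying the trans-Golgi with TgSORTLR. FAPP1 must be recorded live, before staining, because fixation disperses it. The revised legend should report the pools in those cells and label any induced cluster as such.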